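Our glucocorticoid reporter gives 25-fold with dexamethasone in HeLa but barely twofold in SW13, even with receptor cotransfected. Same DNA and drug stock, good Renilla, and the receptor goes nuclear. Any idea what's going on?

SW13 cells are deficient in both BRG1 and BRM, the alternative ATPases of the SWI/SNF chromatin remodeling complex, and that is very likely your problem. The glucocorticoid receptor relies on this complex for much of its activity, so it can enter the nucleus normally and still activate poorly. HeLa has functional SWI/SNF.

In order of likelihood, I would consider these causes:

1. The cells lack remodeling activity. Cotransfect receptor and reporter with BRG1 (SMARCA4), an ATPase-dead version or empty vector. In a 24-well plate, start with 200 ng reporter, 25 ng receptor and 100 to 250 ng BRG1 plasmid, keeping total DNA constant. The next day, add 100 nM dexamethasone or vehicle for 16 to 24 hours. Rescue by wild type alone would settle it, even if you don't reach 25-fold. BRM should also help.

2. The baseline is already high. Excess receptor or serum steroids can raise uninduced activity and compress the fold change. Compare vehicle wells with and without receptor, and if it raises the signal, switch to charcoal-stripped serum and titrate the plasmid from 5 to 100 ng.

3. Another coactivator is limiting. This is worth pursuing if BRG1 is expressed but fails to rescue, particularly because transient reporters vary in their dependence on SWI/SNF. Try adding SRC-1 or GRIP1, and compare MMTV with a simple glucocorticoid response element reporter.

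Blot your stock for BRG1 and BRM beside HeLa, because SW13 cultures can contain a subpopulation that expresses them. Also watch the raw Renilla counts in the rescue, as BRG1 can alter the control promoter and slow growth.

If you only need a second responsive line, A549 with its endogenous receptor or U2OS with added receptor will be easier. If you are interested in how the receptor uses chromatin remodelers, SW13 with and without BRG1 is a useful system to keep.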